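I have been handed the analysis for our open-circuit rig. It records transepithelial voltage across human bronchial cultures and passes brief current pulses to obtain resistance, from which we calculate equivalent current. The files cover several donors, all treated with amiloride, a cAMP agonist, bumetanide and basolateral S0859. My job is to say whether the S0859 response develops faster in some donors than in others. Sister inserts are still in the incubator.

My first instinct is to fit from the addition mark, but that assumes the current only falls. In bronchial cultures S0859 also triggers a small, short-lived rise. It remains under CFTR block and CaCCinh-A01 inhibits it, so it may be calcium-activated chloride current. Working in open circuit gives me no reason to think it is absent. If its size varies between donors, I could mistake that for a difference in inhibition rate.

I therefore need controls first. Sister inserts from each donor and culture condition will get amiloride, CFTRinh-172, agonist and bumetanide, then S0859 or vehicle. I will note how high the rise goes, how long it lasts and whether the trace ends below baseline. Little is established about its size or mechanism, so I cannot borrow a duration. If drug looks like vehicle, I can fit normally.

For the old files, I will skip the measured duration and fit I(t) = I∞ + A·exp(−t/τ), taking I∞ as the final level and A as the amplitude.

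Could I subtract the baseline-corrected control instead? I can only where it returns to baseline. S0859 lowers current without CFTR in some preparations, and I would be subtracting real inhibition. Even a well-behaved control is approximate, since blocking CFTR shifts the driving force for chloride.

For fresh runs, I will look for the smallest apical CaCCinh-A01 dose and preincubation that eliminate the rise. It can inhibit CFTR too, so it must also leave the cAMP response intact. Failing either check rules it out. I will add S0859 once the current is steady after bumetanide, finish with CFTRinh-172 for my zero, and fit suppressed traces from the end of mixing.

None of this is validated for kinetics, so I will move the window later and compare methods before ranking donors. Each τ is apparent, with drug access folded in. Wherever the rise covers most of the decline, I will compare plateau inhibition only.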